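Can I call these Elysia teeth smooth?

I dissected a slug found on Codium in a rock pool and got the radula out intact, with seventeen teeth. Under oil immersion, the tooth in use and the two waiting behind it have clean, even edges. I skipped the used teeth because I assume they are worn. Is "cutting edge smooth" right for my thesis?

You cannot tell yet. Those used teeth may carry denticles even though the one in use has none, and light microscopy can miss fine denticles anywhere.

Lay the radula on its side for scanning electron microscopy and work through every fully formed tooth you can see, including the whole descending limb. Note each tooth's position and state, tilting before calling it smooth and marking obscured or broken edges unscorable. Report how many scorable teeth per limb are denticulate. If you find both kinds, illustrate both, and avoid resting a species identification on them.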